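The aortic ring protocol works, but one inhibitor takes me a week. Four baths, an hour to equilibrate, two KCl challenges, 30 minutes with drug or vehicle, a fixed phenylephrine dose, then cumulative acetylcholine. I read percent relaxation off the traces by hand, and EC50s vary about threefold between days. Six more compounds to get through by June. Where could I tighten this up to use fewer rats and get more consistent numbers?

I would start by matching precontraction, because acetylcholine potency depends on starting tone and your inhibitors may change it. Titrate phenylephrine in each ring to about 60 to 70% of its second KCl response, and wait for a stable plateau. Make acetylcholine dilutions daily from frozen aliquots, then add half-log steps from 1 nM to 10 µM.

To save rats, run one vehicle and three compounds at a time, rotating baths and aortic positions. A thoracic aorta gives about eight 2 to 3 mm rings, so hold four in cold, pregassed Krebs for a second run with its own vehicle. Each rat then covers all six compounds at one concentration, and six to eight rats could complete the screen. Check early that the second run's controls match the first. If they do not, borrow four more baths or use one run per rat.

Test the endothelium before treatment and set a rejection rule in advance, such as under 70% relaxation to acetylcholine. Keep resting tension near 2 g and avoid rubbing the lumen.

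Export the traces and have a script average a fixed window at each plateau, then fit pEC50 and maximum relaxation. Analyse each compound against its same-run vehicle, with the rat as n. Threefold is only about half a log unit, and pairing should cancel much of it.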